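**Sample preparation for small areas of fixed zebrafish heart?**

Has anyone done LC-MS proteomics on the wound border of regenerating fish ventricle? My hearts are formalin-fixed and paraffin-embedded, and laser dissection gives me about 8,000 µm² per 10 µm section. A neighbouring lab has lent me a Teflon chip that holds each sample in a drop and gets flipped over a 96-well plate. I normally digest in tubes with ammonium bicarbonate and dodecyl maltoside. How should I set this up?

**Best answer**

The main change is to drop the dodecyl maltoside (DDM). In your tubes it stops protein from coating the walls. On the flipped chip, the only solid contact is a small patch of Teflon, so it probably has little to offer, and it lowers the surface tension you rely on. Even small additions tend to reduce protein and peptide counts, and larger ones reduce them further. Holding it back until after the hot step is no cure.

Also swap your buffer for 25 mM triethylammonium bicarbonate (TEAB), which can give about a quarter more peptides.

Chill the plate beforehand. Give each piece of heart 13 µL of the plain TEAB. Uncovered drops shrink by around 0.13 µL a minute, so for collection straight into liquid, dispense 15 µL and be done within 40 minutes. Flip the chip onto the cold plate, where trapped vapour will slow further drying.

Decrosslink for 40 minutes on a block at 90 °C, leaving the block uncovered, and let everything cool for five minutes. Pipette in 2.5 µL of trypsin/Lys-C at 10 ng/µL, or 5 ng/µL if you ever go down to five cells or fewer. Let the drops hang at 37 °C for an hour. They should stay attached and lose only about a microlitre.

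Stop digestion with 1 µL of 10% formic acid and centrifuge into conditioned C18 tips for one minute at 800 × g. Turn off fixed cysteine alkylation in your search.

The detergent advice rests on limited evidence from a different tissue, and reports elsewhere are mixed, so try it on fish first. Take at least five comparable ventricle regions per condition, with and without DDM, and search each condition on its own. Look at identifications, replicate variation and missed cleavages. Process buffer alone and bare slide membrane too, because background can amount to hundreds of protein groups.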